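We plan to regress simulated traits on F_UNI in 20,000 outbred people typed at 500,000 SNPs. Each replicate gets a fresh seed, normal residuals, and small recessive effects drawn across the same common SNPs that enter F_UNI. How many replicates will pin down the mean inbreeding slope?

Dependence between replicates would be the obvious worry, but fresh seeds remove it.

You are regressing on a summary score, and scores that contain variation unrelated to the cause give shrunken slopes, however often you repeat the analysis. With real human traits, the causal recessives are probably mostly rare, so chance homozygosity at common SNPs can dilute F_UNI. There one would use F_ROH, the genome fraction in homozygous runs over 1.5 Mb, and, because published results are mixed, check by fitting both.

That dilution requires the chance homozygosity to be irrelevant to the trait. Your causal variants are the common SNPs themselves, so a homozygote counts whether it arose by luck or by descent.

Keep F_UNI. The standard error of your mean slope is the between-replicate SD divided by the square root of the replicate count, so run 100 for a tenth of that SD, or 400 for a twentieth.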